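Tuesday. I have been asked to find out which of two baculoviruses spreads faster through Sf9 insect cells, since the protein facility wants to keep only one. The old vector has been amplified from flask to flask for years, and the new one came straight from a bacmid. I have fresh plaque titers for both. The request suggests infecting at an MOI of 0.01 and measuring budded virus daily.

Matching plaque units won't match defective particles, and all that amplification may have accumulated plenty. Even at 0.01, they could enter enough infected cells to hold the old vector back.

I'll run triplicate flasks of both at 0.001, 0.01 and 0.1, committing now to 0.001 as my main comparison because coinfection is rarest there. If the old vector keeps pace at 0.001 but trails above it, I'll suspect the stock and retest a plaque-purified preparation. If it trails throughout, the vector is probably slower. I don't know where interference starts in these cells, so I need the whole series.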